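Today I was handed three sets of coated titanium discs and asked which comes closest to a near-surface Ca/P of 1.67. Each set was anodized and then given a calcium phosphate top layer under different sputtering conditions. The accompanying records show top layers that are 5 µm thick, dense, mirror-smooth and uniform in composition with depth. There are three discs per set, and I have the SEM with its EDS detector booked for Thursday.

The main thing is to collect face-on spectra from the intact discs under identical conditions, at 12 kV, so that the signal comes from within the top layer.

I would hesitate if these were rough anodized surfaces. Those can read up to about 0.5 higher in Ca/P from above than in section, which can change the winner. Thin coatings also let the beam mix in the layer beneath. For such samples I would polish sections and average line scans over the outermost 2 µm.

But these layers are smooth, dense, uniform and 5 µm thick. The beam reaches roughly 1–1.5 µm into dense apatite at this voltage, well short of the oxide. I already have flat geometry, and choosing a depth would not change the composition. Cutting would add work and might wash out soluble calcium salts, so I will measure them in the ordinary way.

1. I will mount all nine discs level and ground them, giving them the same thin carbon coat if they charge.
2. I will record spectra from several well-separated fields on each disc, holding working distance, beam current and counting time constant.
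3. I will check that titanium is negligible in the spectra, as it should be through this much coating.
4. For each disc, I will divide mean calcium atomic percent by mean phosphorus atomic percent.
5. I will report the mean and spread of the three discs in each set and rank the sets by distance from 1.67. If the differences are within the scatter, I will call it a tie.
6. I will compare the order with thin-film diffraction and check for carbonate by infrared spectroscopy. A mixture or an amorphous layer could have the right ratio without being hydroxyapatite.

Thursday's booking can stand, and the discs can stay whole.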